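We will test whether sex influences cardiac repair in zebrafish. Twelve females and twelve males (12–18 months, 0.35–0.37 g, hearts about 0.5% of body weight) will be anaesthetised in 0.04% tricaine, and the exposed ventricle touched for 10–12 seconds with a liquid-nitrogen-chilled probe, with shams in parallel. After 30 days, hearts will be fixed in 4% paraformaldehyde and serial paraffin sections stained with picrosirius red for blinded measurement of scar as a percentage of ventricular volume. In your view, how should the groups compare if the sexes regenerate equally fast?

The scar fraction at day 30 depends on how much of the ventricle was injured and how much of that injury has since been replaced. Equal regeneration therefore gives equal scars only if the sexes start with similar proportional injuries.

The main thing to consider is heart size. A standard probe freezes a roughly fixed amount of tissue, which would be a larger share of a smaller ventricle. Because ovaries contribute to female weight, matching body weight doesn't automatically match hearts. However, your figures put the hearts at about 1.8 mg in both groups, with body weights spanning only about 6%. Producing a spurious scar difference of a quarter would take a ventricular size difference of roughly the same order, which those figures don't support. Your sham ventricles will let you confirm this at no extra cost. Variation between 10 and 12 seconds of contact should add scatter without favouring either sex.

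The other question is whether both groups could have healed completely, making them look equal whatever their rates. That is unlikely at 30 days. Cryoinjury leaves a collagen-rich scar that generally takes two months or more to resolve, so you should be sampling partway through repair, when picrosirius red still has something to measure. Shrinkage during paraffin processing should affect both sexes similarly and largely cancel in the percentage.

If the sexes regenerate equally fast, I would expect similar scar percentages, with overlapping distributions and a female-to-male ratio near one. As a rough estimate, both should retain scar amounting to a few percent up to about a tenth of ventricular volume, depending on the probe, while shams should show essentially none beyond normal collagen. The design is a fair comparison as it stands, and a clear difference between the groups would reasonably point to an effect of sex on repair.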